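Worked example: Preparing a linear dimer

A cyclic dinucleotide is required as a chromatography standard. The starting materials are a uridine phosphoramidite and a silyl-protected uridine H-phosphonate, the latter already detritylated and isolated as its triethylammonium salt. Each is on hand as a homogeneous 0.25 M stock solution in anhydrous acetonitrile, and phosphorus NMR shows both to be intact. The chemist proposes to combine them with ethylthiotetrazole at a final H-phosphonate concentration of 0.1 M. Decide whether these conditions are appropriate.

The conditions are appropriate. When a triethylammonium salt scarcely dissolves in acetonitrile, changing activators is of little help, and prior treatment with dichloroacetic acid and pyridine is useful even without a trityl group. Here the salt is already dissolved at well above the working concentration, so that difficulty does not arise. Use ethylthiotetrazole with 1.3 equivalents of amidite, beginning with a small portion as for any new pairing. Verify formation of the phosphite triester near 140 ppm and retention of the H-phosphonate near 0–6 ppm, then oxidize normally.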